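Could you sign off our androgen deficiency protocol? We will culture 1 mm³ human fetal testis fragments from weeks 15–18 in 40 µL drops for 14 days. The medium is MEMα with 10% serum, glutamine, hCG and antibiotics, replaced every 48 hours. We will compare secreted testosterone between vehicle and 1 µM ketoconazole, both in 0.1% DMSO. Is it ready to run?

Your treated drops contain two agents pulling one output in opposite directions. When inhibition is incomplete, extra drive can make up the shortfall. That is probably why hCG can hide the effect of ketoconazole, and it could leave your deficiency model with no deficiency.

Make the base medium without hCG or LH, and move hCG, at 1 IU/mL, to its own arm as a test of responsiveness. Your controls should manage without it. Even second-trimester tissue secretes enough to show a drop of about 30–45% in medium pooled over 14 days.

Not every lab finds the same, so verify suppression against each fetus's own vehicle fragments. If you need hCG for another reason, first run vehicle and ketoconazole with and without it, and keep it only if testosterone still falls.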